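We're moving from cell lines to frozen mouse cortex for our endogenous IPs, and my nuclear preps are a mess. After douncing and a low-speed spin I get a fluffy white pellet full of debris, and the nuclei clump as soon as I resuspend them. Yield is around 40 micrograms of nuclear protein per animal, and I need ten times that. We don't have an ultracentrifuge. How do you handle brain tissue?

The white fluff is mostly myelin, and the clumping is probably DNA from broken nuclei. I'd homogenize gently and spin through iodixanol, which needs no ultracentrifuge. Keep everything cold.

1. Drop one frozen cortex straight into 3 ml of 0.25 M sucrose, 25 mM KCl, 5 mM magnesium chloride and 20 mM Tris pH 7.8, with protease inhibitors, 0.15 mM spermine and 0.5 mM spermidine. Leave out EDTA, since magnesium stabilizes nuclei.

2. Dounce about 10 strokes loose and 10 tight, add NP-40 to 0.2%, and give five more. Check for free, intact nuclei with trypan blue, then filter through a 40 µm strainer.

3. Mix the homogenate with an equal volume of 50% iodixanol and layer over 29% iodixanol, both made in the same salts. Spin at 10,000 g for 20 to 30 minutes, preferably in a swinging bucket.

4. Remove the floating myelin completely before the rest of the liquid. Resuspend the pellet in homogenization buffer with a wide-bore tip, count, and wash at 500 g for five minutes. If clumping persists, include 0.5% BSA, but wash it out before measuring protein.

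5. Extract in about 200 µl of 20 mM HEPES pH 7.9, 150 mM NaCl, 2 mM magnesium chloride, 10% glycerol and 0.3% NP-40, with inhibitors and 250 U/ml Benzonase, for an hour. Clear at 16,000 g for ten minutes.

Expect several million nuclei per cortex. A low count points to losses during isolation, while a good count with little protein points to extraction. Blot the final pellet, and if your target is there, extract again with 300 to 420 mM NaCl, diluting to 150 mM for the IP.

Even a good prep may fall short of 400 µg, so plan on pooling two or three animals, using separate cushions to avoid overloading. If tissue is limiting, try the IP from Benzonase-treated whole cortex lysate, accepting more background for better recovery.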